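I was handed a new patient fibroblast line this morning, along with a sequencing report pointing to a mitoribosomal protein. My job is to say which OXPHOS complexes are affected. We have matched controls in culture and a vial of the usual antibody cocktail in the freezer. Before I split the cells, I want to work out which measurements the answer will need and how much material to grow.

If only NDUFB8 drops, I will be tempted to write "isolated complex I deficiency." But MT-CO2, despite being mtDNA-encoded, can stay normal while complex IV fails, even in severe disease. How often is unknown, as the evidence is slim. I will therefore grow enough for enzyme assays and a separate blot of nuclear-encoded COX4. Activity below the reference range means deficiency, and reproducibly low COX4 means reduced abundance. I will call complex IV spared only if activity and several subunits are normal, and I will not hold preserved MT-CO2 against the variant.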